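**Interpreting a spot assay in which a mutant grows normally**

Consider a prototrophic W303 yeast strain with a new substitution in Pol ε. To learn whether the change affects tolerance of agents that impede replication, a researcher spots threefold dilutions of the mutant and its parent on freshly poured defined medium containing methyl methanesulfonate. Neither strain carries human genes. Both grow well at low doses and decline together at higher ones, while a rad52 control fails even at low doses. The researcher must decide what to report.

The straightforward reading is correct: the substitution causes no detectable extra sensitivity to this agent under these conditions.

Equal growth can mislead when a compound depends on an activation step that the cell performs badly. Vidarabine and cytarabine are examples, since poor initial phosphorylation can hide a yeast mutant's vulnerability until the human kinases ADK and DCK are supplied. Methyl methanesulfonate, however, alkylates DNA directly. There is no activating enzyme to supply, and the responses of the parent and the rad52 control show that the chemical is reaching its target.

The assay is therefore scored in the usual way. For each strain and dose, record the last dilution that shows growth, and count how many steps have been lost relative to the untreated plate. Compare that loss between mutant and parent, with each step representing roughly a threefold difference. Repeat with independent cultures, and report the doses, medium and incubation time. If differences smaller than one step matter, measure survival by counting colonies.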